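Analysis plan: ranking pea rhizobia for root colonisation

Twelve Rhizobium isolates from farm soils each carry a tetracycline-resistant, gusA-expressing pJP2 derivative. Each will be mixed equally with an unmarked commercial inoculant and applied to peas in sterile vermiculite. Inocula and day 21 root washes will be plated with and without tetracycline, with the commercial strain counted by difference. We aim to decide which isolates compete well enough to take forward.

No isolate will be ranked until its plasmid retention is known. Despite its RK2 par genes, pJP2 is readily lost by some wild isolates, and subtraction credits their plasmid-free cells to the competitor. With retention r, an equal competitor scores r/(2−r), or one third at half retention.

1. Each isolate will be grown alone for about 20 generations without antibiotic and plated nonselectively. At least 100 colonies will be patched onto tetracycline.
2. Because culture may not predict behaviour on roots, we will repeat the patching from singly inoculated peas on day 21. That resistant fraction defines r.
3. Where r is near 100%, counts will stand. Otherwise, sensitive colonies from mixtures will be assigned by genomic fingerprinting.
4. If typing fails, we will approximate true counts by dividing resistant counts by r before subtraction.

The competitive index will be [p/(1−p)]/[p₀/(1−p₀)], using corrected final and initial shares p and p₀. Badly affected isolates will be retested with a chromosomal marker validated against the parent. Unstained nodules from their mixtures will remain unassigned, since either strain could have formed them.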